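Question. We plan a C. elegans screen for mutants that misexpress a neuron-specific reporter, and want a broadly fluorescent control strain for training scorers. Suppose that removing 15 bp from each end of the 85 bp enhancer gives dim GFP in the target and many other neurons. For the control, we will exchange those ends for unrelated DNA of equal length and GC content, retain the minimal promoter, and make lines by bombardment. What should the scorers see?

Model answer. The plan treats two ways of eliminating a sequence as interchangeable. Both discard the original bases, but excision moves the surrounding DNA inward, while exchange holds it in place and introduces new bases. In an element crowded with positive and negative inputs, the two products may act very differently.

Here the broad pattern belongs to the 55 bp core with its ends excised. Expecting it from the 85 bp control assumes that the core acts independently of its surroundings, which matching GC content does nothing to ensure. The scorers might see broad expression, but they might see nothing, and good transformants could be discarded as failures.

Deletion and constant-length substitution of enhancer flanks can give opposite results, with a core active alone and silent between mutated ends. The explanation is unknown, so the outcome for this enhancer cannot be deduced. The control should therefore use the exact deletion construct that gives the wanted pattern. If the exchanged version is still needed, select several independent lines by a separate transformation marker, and compare them with intact and deleted versions, in the target and in other neurons, before training anyone.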